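A weaker ApoE band from treated liver cells invites the conclusion that they secrete less of this lipid carrier. Yet the antibody WUE-4 detects ApoE poorly when it bears sialic acids, possibly because these sugars cover its binding site. Removing them restores signal. Any treatment that changes a target's accessibility can thus imitate a change in its amount.

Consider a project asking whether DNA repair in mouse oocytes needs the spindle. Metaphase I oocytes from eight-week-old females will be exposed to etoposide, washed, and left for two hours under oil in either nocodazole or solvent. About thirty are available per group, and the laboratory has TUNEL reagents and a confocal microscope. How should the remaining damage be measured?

The treatment being tested can also reshape the material being probed. A probe reports only the sites it reaches, so the most obstructed sample reads too low. Here DNA ends correspond to ApoE, the TUNEL enzyme to the antibody, and altered chromosome packing, probably, to the sugars. Unlike the sugars, this obstacle has no established removal step for stained specimens, so a different assay is needed.

Damaged bivalents recovering without microtubules become disorganised, and their TUNEL signal can fall below that of repairing controls while damage persists. Both insults are required, so drug-only and freshly damaged controls can miss the problem.

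Collect undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. Score cruciform shape on spreads, and reserve oocytes for alkaline comet assays, in which lysis removes the dependence on enzyme access. For each assay, calculate the signal remaining as (recovered − undamaged)/(freshly damaged − undamaged). Claim better repair only if the comets agree.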